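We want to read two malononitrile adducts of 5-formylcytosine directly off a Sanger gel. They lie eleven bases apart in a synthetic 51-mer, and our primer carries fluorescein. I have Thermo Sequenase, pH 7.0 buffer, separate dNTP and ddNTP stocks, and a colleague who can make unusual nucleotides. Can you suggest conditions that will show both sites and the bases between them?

Extra dATP is what most people reach for, given that the adduct reads as T. But your enzyme inserts both A and G there, and A makes it pause, costing you strands before the second site. Favour G instead, with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP.

Extend 3 pmol primer on 4 pmol template with 2 U enzyme per 10 µL, for two hours at 60 °C. Run separate reactions with 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP, 3 µM ddTTP and no terminator.

The adducts can mimic C, so ask your colleague for 3,7-dideaza-ddATP. Use it at 112.5 µM in another pH 7.0 reaction, reducing it if template Ts give bands. Count only strong bands exceeding the terminator-free background.

If stalling remains heavy relative to full-length product, drop dATP:dGTP further, rescaling the matching terminators and checking for dATP starvation. These lightly tested conditions give qualitative reads on short synthetic templates. They are unvalidated for genomic DNA or PCR and unsuitable for C-to-T assays.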